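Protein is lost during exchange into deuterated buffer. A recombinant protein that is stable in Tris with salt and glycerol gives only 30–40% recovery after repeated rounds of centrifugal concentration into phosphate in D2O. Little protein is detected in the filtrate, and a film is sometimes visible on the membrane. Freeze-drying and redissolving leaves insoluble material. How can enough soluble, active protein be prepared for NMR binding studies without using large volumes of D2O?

The protein is most likely aggregating at the membrane, where the local concentration becomes very high, and any loss of salt and glycerol makes that worse. The simplest solution is to skip the exchange into D2O. STD, CPMG and protein HSQC experiments all work in H2O with 5–10% D2O for the lock, and WaterLOGSY requires H2O. Use excitation sculpting for water suppression.

Keep the original pH and salt, typically 150 mM NaCl, along with any reductant or cofactor. For ligand-observed work, substitute 20 mM Tris-d11 and, if needed, 2–5% glycerol-d8. These experiments usually need only 5–20 µM protein, so a concentrated stock can often be diluted straight in, although residual glycerol will obscure signals around 3.5–3.8 ppm.

If ligand signals near water make D2O necessary, concentrate once in the stabilizing buffer, then use a 0.5 mL spin desalting column equilibrated with deuterated buffer. This takes about 1–2 mL of buffer per 100 µL of protein and commonly recovers 80% or more. A second pass removes more water and glycerol. If the protein dislikes the resin, dialyze 100–200 µL against two or three 5 mL portions in a sealed tube. Remember that pD is about the meter reading plus 0.4.

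Before committing the batch, dilute small aliquots into the original buffer, phosphate in H2O and phosphate in D2O. Leave them overnight, spin, and measure soluble protein and activity. Loss in both phosphate samples implicates the formulation, loss only in D2O points to the solvent or pD, and no loss implicates the concentrator. If concentration is unavoidable, try regenerated cellulose, mix between five-minute spins, and stop well short of the minimum volume.

Freeze-dry only the buffer, redissolving it in D2O. Using 3 mm tubes cuts each sample to about 180 µL, and a known ligand will confirm that the final preparation still binds.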